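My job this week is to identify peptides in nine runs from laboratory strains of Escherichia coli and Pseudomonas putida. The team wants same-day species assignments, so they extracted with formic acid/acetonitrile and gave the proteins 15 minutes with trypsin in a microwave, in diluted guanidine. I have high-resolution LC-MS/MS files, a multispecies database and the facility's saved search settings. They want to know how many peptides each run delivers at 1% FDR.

A quick count from the saved settings could miss more than half the identifiable peptides. This digest may leave mostly long products with several uncut sites. If I allow only two missed cleavages, many correct sequences will never be scored, and the resulting list will still look tidy.

I will first plot neutral masses, M = z × (m/z − 1.0073), for all fragmented precursors, including unmatched ones. A thorough digest lies mostly below 3,000 Da, so a large share above that is my warning.

My starting search will allow five missed cleavages and about 6,000 Da, with length and charge ranges covering the plot. I expect around two and a half times the peptides obtained at two. Settling for three could cost me about a third.

Those expectations rest on limited evidence, so I will search representative files at two, three, four and five, with everything else fixed at 1% FDR, and continue upward if counts are still rising. Once I have confirmed that the additions contain extra uncut sites and score well above decoys, all nine runs get the smallest limit near the plateau.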